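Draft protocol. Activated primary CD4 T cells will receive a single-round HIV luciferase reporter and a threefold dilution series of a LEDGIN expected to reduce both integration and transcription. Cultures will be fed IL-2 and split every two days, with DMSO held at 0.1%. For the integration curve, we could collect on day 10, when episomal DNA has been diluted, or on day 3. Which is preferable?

Comments. Repeated splitting lets the composition of a culture change unseen. Members that bear a cost leave fewer descendants, and healthy overall growth hides their decline. The bacterium Rhodopseudomonas palustris shows how little growth guarantees: it can multiply in kanamycin with most cells apparently lacking the resistance plasmid, possibly because they are killed too slowly.

In your cultures, cells that express the reporter virus appear to be outgrown, while those whose proviruses the drug has quieted stay. By day 10 the DMSO control may have lost so many copies that inhibition looks absent or reversed. Neither normal cell counts nor an integration-specific assay on that late sample would protect you. Choose day 3, as follows.

1. Collect part of every culture around day 3. Add neighbouring days if precision matters, since this day isn't proven free of selection.
2. Run nested Alu-LTR qPCR against a single-copy gene, because total viral DNA still includes episomes. Fit the curve to these values, relative to DMSO.
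3. Assay the same cultures around day 7, and divide late by early copies at each dose.
4. If that ratio increases with dose, report late values only as persisting proviruses.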